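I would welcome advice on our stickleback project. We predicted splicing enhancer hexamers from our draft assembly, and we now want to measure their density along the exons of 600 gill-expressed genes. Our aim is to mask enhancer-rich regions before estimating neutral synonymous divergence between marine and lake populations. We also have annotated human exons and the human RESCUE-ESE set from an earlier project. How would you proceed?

Hexamer lists like yours come from statistical contrasts between classes of sequence, which can capture compositional quirks along with enhancers. A native list can therefore point you to the wrong regions. The zebrafish RESCUE-ESE list, for example, is largely C-rich and favours amino acids that are scarce near that fish's own junctions. Yours may be sound, but find out before masking.

Separate the hexamers shared with human from the rest, and compare both groups with coding sequence. Many verified enhancers have abundant A and little C, so the opposite is a warning.

Next, build a benchmark without motifs. Halve codon-trimmed internal exons and fit amino acid frequency against distance from each end, over codons 2 to 34. Divide serine, leucine and arginine by codon block, making 23 groups. Give each group a z-score for its codon count in all hexamer frames, relative to random sets with genomic codon frequencies. Scores and slopes should have a negative rank correlation.

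If your list fails and stickleback slopes match human ones, test the human and shared sets likewise. Mask with those that pass, and see whether divergence depends on the choice.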